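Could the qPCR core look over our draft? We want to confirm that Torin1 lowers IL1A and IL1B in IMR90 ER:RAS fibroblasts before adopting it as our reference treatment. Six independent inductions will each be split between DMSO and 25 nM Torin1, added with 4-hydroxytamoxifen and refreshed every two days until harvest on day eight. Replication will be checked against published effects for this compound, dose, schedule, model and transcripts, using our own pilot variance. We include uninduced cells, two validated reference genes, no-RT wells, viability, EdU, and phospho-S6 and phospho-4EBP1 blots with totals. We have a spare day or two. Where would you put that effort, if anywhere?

Adding Torin1 together with 4-hydroxytamoxifen means the drug is present while senescence develops. Lower IL1A and IL1B on day eight could therefore reflect altered entry into senescence as well as suppression of the inflammatory programme. EdU cannot fully separate those, since mTOR inhibition slows proliferation itself. That would matter for a mechanistic claim, but you want a reference treatment that lowers two transcripts on this schedule, and either route delivers that.

A misleading decrease would be more serious. Torin1 changes growth and biosynthesis broadly, so a single housekeeping gene could drift, but you have two validated references. Viability will reveal whether you are measuring dying cultures, the no-RT wells cover genomic DNA, and uninduced cells establish that there was an induction to suppress in the first place.

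You could also get a misleading negative if 25 nM were too weak or faded between additions. Refreshing every two days limits that risk, and the blots will show whether the target was inhibited. Phospho-4EBP1 is particularly useful here, because phospho-S6 can disappear while mTORC1 inhibition is still incomplete. Some of the drug's action is on translation, which qPCR will not see, but your stated endpoints are the transcripts, so a cytokine assay would be answering an additional question.

As for numbers, RAS induction can vary considerably between cultures. Splitting each of six independent inductions between vehicle and drug lets each serve as its own comparison, and you are already checking that replication against a matched effect size and your own pilot variance. I have no grounds to ask for more samples ahead of that calculation. Extra doses or time points would likewise add work without changing whether this particular regimen earns its place.

I would leave the spare day or two unspent and run the draft as it stands.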